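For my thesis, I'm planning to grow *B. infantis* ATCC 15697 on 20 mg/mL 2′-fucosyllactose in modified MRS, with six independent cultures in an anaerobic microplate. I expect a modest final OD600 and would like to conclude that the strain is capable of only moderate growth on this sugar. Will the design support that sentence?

No. Your dose is 2%, which understates this strain's attainable OD by nearly half in such cultures. Its final OD peaks at 0.4–0.8% and falls with further sugar, so even perfect replication would leave it looking mediocre.

Split each culture across 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2%, at equal medium strength. Resuspend and read OD at 72 hours, checking pH before attributing any drop to acid. Base your thesis sentence on the yield near the peak, and state that concentration.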